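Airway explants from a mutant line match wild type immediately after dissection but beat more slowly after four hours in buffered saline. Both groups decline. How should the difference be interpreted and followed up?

The mutant appears to have normal baseline beating but to tolerate ex vivo conditions less well. First check whether your saline contains glucose. Mouse trachea slows over hours without it, even in buffered saline, but can keep beating for 12 hours with just 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. Other species may differ. Because wild type also declines, the saline is stressing both, and the result does not yet establish a ciliary defect in vivo. The likeliest explanation is lower metabolic reserve, followed by faster tissue deterioration or altered regulation of beating.

1. Confirm that the declines differ. Record the same fields hourly, blinded and with genotypes interleaved, and test the genotype by time interaction with animal as the replicate. About five or six animals per genotype is a reasonable start.
2. Split each airway between saline, saline with 10 mM glucose, and complete medium such as HEPES-buffered DMEM/F12. Keep potassium, calcium, pH, temperature and evaporation controlled. Rescue by glucose points to energy supply, while rescue only by medium suggests another missing component. Frequency can rise above baseline with glucose or medium, so judge rescue against time-matched wild type.
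3. At four hours, return some saline pieces to fresh medium. Recovery within an hour favours reversible depletion over damage.
4. Score active ciliated area and live/dead staining alongside frequency. Patchy arrest with cell loss suggests fragile epithelium, whereas uniform slowing in live cells suggests metabolism or signalling. Responses to 100 µM ATP or 10 µM forskolin can then test the capacity to accelerate.

If the gap persists in healthy tissue in complete medium, examine waveform and ultrastructure, then use air-liquid interface cultures or in vivo clearance to establish whether it matters physiologically.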